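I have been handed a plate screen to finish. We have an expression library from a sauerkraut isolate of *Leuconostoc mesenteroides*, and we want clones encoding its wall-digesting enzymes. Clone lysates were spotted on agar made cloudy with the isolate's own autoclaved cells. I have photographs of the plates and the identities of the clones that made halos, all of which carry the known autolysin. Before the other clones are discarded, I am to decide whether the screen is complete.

What does a halo require? Wall material has to disperse. A weak enzyme could nick a densely cross-linked wall and leave the agar cloudy, so I cannot discard those clones yet.

Above all, I need a substrate that falls apart after fewer cuts. Borrowing another strain is risky, since the enzyme may depend on our isolate's wall decorations. I will seek a less cross-linked derivative of this isolate, starting with class A penicillin-binding protein mutants, and confirm a higher ratio of monomers to oligomers by muropeptide analysis.

I will harvest it at an OD600 of about 0.3, then wash and autoclave it. Half will be stripped with trichloroacetic acid and washed again. Each half gets its own plates, since removing polymers can either abolish or improve digestion. Identically prepared parental cells will show whether weakening matters, and empty-vector lysate will show background clearing.

Support for this comes from one enzyme in gels, so I must verify it on agar. I will confirm new hits with purified protein and record the remaining clones as undetected.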